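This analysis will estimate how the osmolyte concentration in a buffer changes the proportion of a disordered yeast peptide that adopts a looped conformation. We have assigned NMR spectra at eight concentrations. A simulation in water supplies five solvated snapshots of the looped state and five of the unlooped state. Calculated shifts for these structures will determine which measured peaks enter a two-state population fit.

The fit requires peaks that distinguish the states, so these will be selected from calculations without explicit water. Retaining hydration shells would give each snapshot its own random solvent contribution, obscuring most useful reporters at this sample size. Continuum solvent underestimates amide proton shifts, but constant errors leave state differences intact.

After PM7 relaxation within frozen shells, we will remove the waters, run UCBShift-X and PPM, and compute GIAO shifts in COSMO (ε = 78.4). The inexpensive predictors will carry at least as much weight as DFT. Nuclei of any type will qualify when their state means lie more than 3.29 pooled within-state standard deviations apart, preferably by several methods. Amides that switch between water and internal hydrogen bonds will be set aside.

After correcting for direct osmolyte effects, we will estimate the change in looped fraction as Δδ(observed)/(δ_looped − δ_unlooped).

Support for this solvent choice differs among laboratories, and separation does not establish accuracy. The analyst will therefore compare scatter with and without waters for several residues, and confirm that independent reporters give consistent population changes.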